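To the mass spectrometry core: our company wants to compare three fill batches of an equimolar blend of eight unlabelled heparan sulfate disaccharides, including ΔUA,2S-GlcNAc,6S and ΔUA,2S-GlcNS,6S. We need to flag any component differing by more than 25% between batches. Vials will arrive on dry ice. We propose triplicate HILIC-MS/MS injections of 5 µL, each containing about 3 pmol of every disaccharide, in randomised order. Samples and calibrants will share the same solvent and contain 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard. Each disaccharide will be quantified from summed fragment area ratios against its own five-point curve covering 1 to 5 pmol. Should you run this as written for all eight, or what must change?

The assumption most taken on trust is that each signal belongs to one disaccharide. The standard eight include two pairs of positional isomers, ΔUA,2S-GlcNAc with ΔUA-GlcNAc,6S, and ΔUA,2S-GlcNS with ΔUA-GlcNS,6S. If a pair coeluted and shared fragments were summed, a 30% change in one could appear as roughly 15% in both, despite excellent calibration lines. A suitable HILIC gradient and discriminating fragments can distinguish them, however, so this is a matter of ordinary system suitability. The same applies to sulfate loss in the source, which lets the trisulfated compound mimic a disulfated one but leaves it at its own retention time.

The highly sulfated components are also the likeliest to tail, adsorb to metal or form adducts. Yet 3 pmol in 5 µL is 0.6 µM, ordinarily ample for targeted detection in clean solvent, and individual curves accommodate unequal responses. A 25% change gives 2.25 or 3.75 pmol, comfortably within the calibrated range.

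The internal standard amounts to 100 pg, or about 0.18 pmol per injection. That is well below the analytes but should be measurable, and its propionyl group separates it by mass from the acetyl analogue. It cannot correct suppression across the whole gradient, which would matter in a tissue digest. Here, samples and calibrants share a solvent, the batches have nearly identical compositions, and randomisation keeps drift from tracking batch.

Dry ice makes degradation in transit unlikely. Triplicate injections measure only analytical precision, but the expected scatter of around 5 to 10% is adequate for flagging differences of this size between the submitted vials.

Run it as written for all eight. During normal setup, inject the four positional isomers individually to confirm that each is distinguished from its partner. I am confident that the design suits a 25% batch screen.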